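Dear colleague,

When an intervention misses some of its intended cells, those cells go on behaving normally, and whatever you measure is diluted. It pays to learn this from several directions.

Cardiac researchers sort activated fibroblasts using a fluorescent reporter. In the first days after an infarct, most cells that already contain the activation protein have yet to glow, probably because fluorescence comes late. They land in the negative tube and blur the comparison.

People who transfect cultures with three or more plasmids often let one marker vouch for the set. For reasons still unknown, many marked cells fail to express everything, so output per fully equipped cell is understated. The mechanisms needn't be alike, but both groups credit a tool with coverage it lacks.

Now to your project.

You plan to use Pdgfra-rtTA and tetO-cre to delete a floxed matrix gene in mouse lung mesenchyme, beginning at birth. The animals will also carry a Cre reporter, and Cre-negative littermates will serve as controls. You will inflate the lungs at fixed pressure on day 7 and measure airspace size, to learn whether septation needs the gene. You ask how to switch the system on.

You too will be treating a population as uniformly altered, and any cells left intact can cover for the others. Unrecombined fibroblasts, like the incompletely transfected cells, would be counted as treated. Like the dark heart cells, they would narrow the difference between your groups. If they supplied enough matrix, you might call an essential gene dispensable.

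Feeding only the mother invites this. One laboratory describes much weaker labelling that way, without numbers, probably because suckling delivers too little drug. Extra DNA doesn't rescue lipid transfection, but here a more direct route reportedly helps.

Give every pup, controls included, 100 mg/kg doxycycline intraperitoneally on the day of birth. Then keep the dam on 625 mg/kg chow for the week. Since this regimen was used for labelling, and floxed alleles differ in how readily they recombine, verify loss of your gene in individual PDGFRα-positive cells as well as scoring the reporter.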